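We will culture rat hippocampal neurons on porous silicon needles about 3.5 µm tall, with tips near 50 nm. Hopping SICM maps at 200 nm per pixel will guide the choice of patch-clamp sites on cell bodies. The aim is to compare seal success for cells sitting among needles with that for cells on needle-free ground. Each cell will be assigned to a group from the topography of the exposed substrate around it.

**Basis for assignment.** Groups will be assigned from tilted scans. Bare needles of this type can be wholly absent from vertical images at our pixel size, which would put cells standing among needles into the needle-free group. Some cell-covered needles do appear vertically, but seeing them would not show that the bare ones had registered.

**Acquisition.** The pipette and hopping axis will both lie about 33° above the substrate. Using H/sin θ as a planning estimate, hops must exceed 6.4 µm for the needles. We will recalculate for any taller cell body, so a 10 µm soma will need more than about 18 µm. We accept noisier images in exchange for seeing the needles and the facing side of each soma.

**Coverage.** Shadows will extend roughly H/tan θ, or 5.4 µm behind a needle and 15 µm behind such a soma. Shadowed ground and surfaces facing away from the pipette will be marked as unobserved.

**Processing.** Because raw needles resemble steps, every map will undergo slope correction followed by rotation before classification. We will analyse needle presence and leave out heights and widths, whose accuracy after this treatment remains untested.

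**Vertical imaging.** Should the patching arrangement require vertical maps, we will first scan a spare cell-free area of known needle height with the intended settings, aiming for pixels no larger than 25 nm and the smallest current-drop setpoint that stays stable. That area will be compared with untouched neighbours by tilted scanning or electron microscopy. Those exact settings will be adopted only if the needles registered at full height and stayed intact. Missing, shortened or damaged needles will commit us to tilting.

**Decision rule.** Any region that looks unexpectedly flat in a vertical map will prompt a tilted scan of a fresh area. Cells will enter the needle-free group only when tilted or validated vertical maps show clear ground around them.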